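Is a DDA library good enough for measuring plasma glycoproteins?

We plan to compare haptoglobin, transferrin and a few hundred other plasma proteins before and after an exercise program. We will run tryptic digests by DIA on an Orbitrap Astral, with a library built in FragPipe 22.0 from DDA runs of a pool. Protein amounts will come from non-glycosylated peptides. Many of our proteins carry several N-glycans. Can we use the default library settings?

Yes, the defaults suit this job.

The time to worry about a FragPipe 22.0 library is when you want a broad inventory of intact glycopeptides. With enriched plasma on an Astral, its default glyco-N-DIA workflow drops nearly half of the glycopeptide identifications while building the library, and the DIA search then has no way to report them. For that purpose you would search narrow-window DIA directly in Byonic.

Your protein amounts come from non-glycosylated peptides. Transferrin is a glycoprotein, but most of its tryptic peptides carry no glycan, and measuring them does not require a single glycoform to reach the library. You can follow the ordinary procedure.

1. Make the pool from both time points, and digest it in the same way as the individual samples.
2. Acquire DDA on the pool and DIA on the samples with the same column and gradient. Randomize the injection order, and include regular DIA injections of the pool to track precision.
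3. Load FragPipe's standard DIA library and quantification workflow, and assign each file its correct data type.
4. Search against the human proteome with decoys and contaminants. Specify trypsin, the cysteine modification that matches your alkylating agent, and variable methionine oxidation.
5. Filter to a 1% false discovery rate at the peptide and protein levels, and build the library with the default settings.
6. Quantify the DIA runs against that library with DIA-NN, then review missing values and the variation among pool injections.
7. Compare normalized, log-transformed protein amounts within each participant, and correct for multiple testing.

The result describes changes in protein abundance, which is what you are asking about. Build the default library and go ahead.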